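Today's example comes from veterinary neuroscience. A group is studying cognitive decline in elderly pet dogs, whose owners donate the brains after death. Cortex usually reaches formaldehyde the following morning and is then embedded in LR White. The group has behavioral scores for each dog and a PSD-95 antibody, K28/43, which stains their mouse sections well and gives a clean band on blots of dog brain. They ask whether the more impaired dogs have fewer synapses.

Would you start counting? Notice that the species has changed, and so has the time before fixation. That clean band offers little comfort, because blots poorly predict binding in resin. In human autopsy cortex, this very clone gives almost no specific label, although it works on surgical tissue. Its siblings from the same immunization work on both. So the protein can be present while one antibody misses it.

Does that happen in dogs? We don't know, and even the human evidence is sparse. You find out on the donated brains themselves.

Leave the fixation alone, since weakening it can compromise other targets. Cut serial 70 nm sections from several dogs, and titrate K28/77, K28/74 and K28/37 next to the old clone. Add synapsin and an independent PSD-95 antibody as references. Mask lipofuscin, which glows in old brains. You want spots that usually last two sections or more, touch presynaptic label and stay out of nuclei.

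Now ask how many reference synapses each clone finds per unit volume, and what share of its spots are synapses. Choose on both, use that clone for every dog, and believe a decline only when a second clone shows it too.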